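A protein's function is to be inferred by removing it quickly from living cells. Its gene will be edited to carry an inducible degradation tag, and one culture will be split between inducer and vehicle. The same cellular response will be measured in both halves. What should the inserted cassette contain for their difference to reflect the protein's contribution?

The usual cassette includes GFP for convenience, but GFP can impair the target in both halves. Let P, V and I be the responses of untagged, vehicle-treated tagged and induced cells. Then P − I = (P − V) + (V − I), and the experiment sees only the last term. When a response needs high activity, tagging can consume the whole difference, although degradation works and other phenotypes respond. To keep V near P, insert only a linker, minimal degron and HA. Select with a separate marker, immunoblot for depletion, and check V against P in that assay.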